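Dear colleague,

At 3.56 ppm in a magnetic resonance spectrum lies a peak that brain researchers call myo-inositol. In mouse lumbar spinal cord it is probably mostly glycine, which resonates almost identically. Keeping the customary label can turn a rise in glycine into supposed evidence of reacting glia.

Pharmacologists meet something similar when an oligonucleotide with a fatty tail travels through a sizing column with albumin. Remove albumin and the peak can stay, possibly because other proteins of that size bind the drug. In each case, a familiar position conceals an unfamiliar contributor.

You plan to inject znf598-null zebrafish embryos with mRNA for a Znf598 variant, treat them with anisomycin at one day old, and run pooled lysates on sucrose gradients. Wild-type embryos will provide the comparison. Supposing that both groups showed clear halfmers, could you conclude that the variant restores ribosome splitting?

Your inference also rests on one position, where any coinciding species will swell the signal of the one you expect. The 40S stranded by splitting is your myo-inositol or albumin. A 40S delayed during initiation could be the hidden contributor, though this remains unproven. You might then call a dead variant functional.

Human neuroblastoma cells lacking ZNF598 still make halfmers under anisomycin. Their defect is a weaker conversion of polysomes into both 60S and 80S. I can only suspect the same of fish, so add mock-injected null embryos, and profile every group with and without drug. If the nulls form halfmers, those cannot by themselves demonstrate rescue. Measure polysomes, 60S and 80S as fractions of ribosomal absorbance, confirm which drug-induced changes distinguish null from wild type, and ask whether your variant restores those.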